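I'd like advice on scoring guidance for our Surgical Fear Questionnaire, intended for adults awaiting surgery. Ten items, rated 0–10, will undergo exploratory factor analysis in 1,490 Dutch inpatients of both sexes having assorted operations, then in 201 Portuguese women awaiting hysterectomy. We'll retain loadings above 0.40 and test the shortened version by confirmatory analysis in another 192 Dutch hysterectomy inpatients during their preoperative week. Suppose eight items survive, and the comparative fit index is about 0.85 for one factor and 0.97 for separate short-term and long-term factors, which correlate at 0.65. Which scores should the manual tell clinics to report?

Let's start with what we are comparing. Both models are fitted to the same 192 women and the same eight items, so sample differences cannot explain the gap between 0.85 and 0.97. A correlation of 0.65 means the factors share about 42% of their variance, leaving plenty that is distinct.

Could the split be peculiar to hysterectomy? These patients differ from general surgical patients in sex, procedure and concerns about recovery. That could readily shift mean fear, but to change our scoring it would have to change which items move together. The items were first screened in 1,490 patients of both sexes having assorted operations, and fearing the operation versus its aftermath is hardly a gynaecological distinction. Provided the same grouping appears in that large sample, this worry is small.

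Differences in language, procedure and timing would not necessarily cancel when comparing raw scores between clinics, however. That limits shared norms and cut-offs, but leaves the choice of subscales intact.

So we tell clinics to report two scores, short-term fear and long-term fear, each the sum of its items and running from 0 to 40 if they split four and four. A 0–80 total can be an optional summary of overall fear, since the factors correlate substantially, but it should not replace the pair or be described as measuring a single dimension. We should give each subscale's reliability, state that confirmation was in hysterectomy inpatients, and withhold clinical thresholds until they are validated.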